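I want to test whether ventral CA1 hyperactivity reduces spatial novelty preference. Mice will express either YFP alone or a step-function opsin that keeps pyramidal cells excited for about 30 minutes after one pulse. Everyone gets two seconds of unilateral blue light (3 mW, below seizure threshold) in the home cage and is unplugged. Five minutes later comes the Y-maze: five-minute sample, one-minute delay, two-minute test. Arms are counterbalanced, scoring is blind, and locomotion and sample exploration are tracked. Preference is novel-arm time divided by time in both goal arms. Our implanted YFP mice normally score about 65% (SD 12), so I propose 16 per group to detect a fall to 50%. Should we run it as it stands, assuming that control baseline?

Your test ends about 13 minutes after the pulse, comfortably within the opsin's 30-minute window. Excitation will span the sample, delay and test, so you won't separate encoding from retrieval, but your question doesn't require that.

The light can also warm tissue and act as a visual stimulus. However, 3 mW for two seconds is only 6 mJ, and that local heat dissipates within seconds. Any visible flash occurs in the home cage, in both groups, five minutes before the maze. Room light could in principle switch such a sensitive opsin through the unplugged implant, but ordinary lighting sends only tens of nanowatts down a typical fibre. Over the session, that is around a hundredth of your pulse's energy or less.

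Surgery, viral expression and the implant could each affect behaviour, which would matter if your 65% came from unoperated animals. It comes from implanted YFP mice, so those effects are already included. Plugging and unplugging may briefly arouse them, but both groups get the same handling and recovery time, and neither drags a cable through the maze. Your actual comparison is also with concurrent controls, so the historical figure serves only to size the experiment.

The excitation itself could alter anxiety or movement as well as novelty preference. Your ratio limits the influence of overall activity, and tracking locomotion and sample exploration will show whether mice simply explored less. The light is below seizure threshold, while counterbalancing deals with any side bias from unilateral stimulation. The untouched hemisphere is also less of a concern than it would be with silencing, because you are adding abnormal output.

That leaves the numbers. A fall from 65% to 50% with an SD of 12 is 1.25 standard deviations, and 16 per group gives about 93% power in a two-sided test at the 5% level. You would still have about 80% power if the controls scored nearer 62%, or if the SD rose to about 15. A much smaller reduction could be missed, but you have a reasonable margin for the effect you specified.

Yes, that baseline is a sound planning assumption. Run it as it stands, with 16 mice per group.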